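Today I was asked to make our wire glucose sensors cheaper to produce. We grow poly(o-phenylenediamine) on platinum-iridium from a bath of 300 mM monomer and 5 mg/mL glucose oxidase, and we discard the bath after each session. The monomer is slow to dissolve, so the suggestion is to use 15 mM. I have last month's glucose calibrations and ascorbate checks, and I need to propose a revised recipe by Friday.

I should save on enzyme first, trying 1 mg/mL while keeping 300 mM monomer, which will probably preserve sensitivity. Dilution tempts me because it leaves more enzyme per monomer, but that ratio does not predict what gets trapped. I could lose well over nine-tenths of the glucose signal and still pass every ascorbate check, since the film seals regardless. Published findings conflict, so I will test this here. Any dilution will go in steps, with several wires per step, and I will compare their glucose slopes with those of undiluted controls.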